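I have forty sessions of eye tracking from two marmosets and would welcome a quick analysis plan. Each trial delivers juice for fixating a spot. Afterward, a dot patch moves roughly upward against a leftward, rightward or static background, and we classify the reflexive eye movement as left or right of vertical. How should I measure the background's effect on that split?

Use the usual fit. Long training erodes a measured bias when the animal's left or right answer determines its reward, making compensation profitable. That calls for rewarding around its estimated perceptual shift. Your juice arrives for fixation, before the motion, so neither direction earns more and there is no reward boundary to move.

For each animal and background, fit a cumulative normal to the fraction of rightward movements against patch direction. Report each moving background's midpoint minus the static one's, bootstrapping over sessions for confidence intervals.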